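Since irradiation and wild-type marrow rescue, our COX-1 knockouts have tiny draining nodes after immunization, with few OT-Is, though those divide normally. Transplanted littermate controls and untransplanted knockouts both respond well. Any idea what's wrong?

Most likely, the knockout nodes recover poorly from irradiation and now admit or retain too few lymphocytes. Inflamed nodes swell mainly by trapping circulating cells, including OT-Is, so failed trapping can look like poor expansion. Their vessels and stroma remain COX-1 deficient, and your controls suggest that it takes both the genotype and the transplant. Normal OT-I division argues that antigen presentation is fine. Loss of prostanoid support for vasodilation or tissue repair is plausible, but unproven here.

Start by comparing draining node counts with the same nodes from unimmunized mice of each group. A ratio near one while controls swell indicates failed trapping. Also count T and B cells in blood, spleen and nondraining nodes. Low numbers everywhere would indicate the main alternative, poor reconstitution, so check chimerism and wait until 10 to 12 weeks. A normal spleen with uniformly small nodes suggests node damage, while normal resting nodes suggest a defect that appears only after immunization.

Next, inject about five million labeled wild-type lymphocytes into immunized mice and compare nodes and spleen two hours later. Reduced node entry implicates high endothelial venules or blood supply, whereas normal entry points toward retention or survival. Save a node to stain for PNAd, CD31, podoplanin and CCL21.

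For another cohort, try shielding the relevant nodes or using busulfan, and verify chimerism. Conditional deletion is the longer route around irradiation. Meanwhile, report absolute OT-I numbers separately from division. If trapping has failed, these chimeras can't tell you whether stromal COX-1 normally controls T cell expansion.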